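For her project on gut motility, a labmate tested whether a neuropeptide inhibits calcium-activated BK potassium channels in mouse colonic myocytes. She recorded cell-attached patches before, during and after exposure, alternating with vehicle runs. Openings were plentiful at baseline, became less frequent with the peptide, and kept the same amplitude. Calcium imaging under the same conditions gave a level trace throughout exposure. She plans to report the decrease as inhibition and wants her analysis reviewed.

Her direct comparison is appropriate. This design becomes misleading when an agonist raises cytosolic calcium, because the resulting BK activation works against any inhibition, especially where resting openings are too rare to show a decline. In those circumstances, one first holds calcium high with ionomycin in a calcium-containing bath. Her peptide leaves calcium unchanged, and she has ample baseline activity, so there is no reason to add that step.

She should finish the analysis as planned. For each period, she should multiply the time at each current level by the number of channels open, add the products, and divide by total time to obtain NPo. Each cell's inhibition is then 1 − NPo(peptide)/NPo(baseline), taken from stretches where activity is steady.

The vehicle runs will show how much decline comes from time alone, and recovery on washout would further argue against rundown. The unchanged amplitude already suggests that a shift in membrane potential is not responsible. If the decrease exceeds that with vehicle, she can report that the peptide inhibits BK activity under her recording conditions.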